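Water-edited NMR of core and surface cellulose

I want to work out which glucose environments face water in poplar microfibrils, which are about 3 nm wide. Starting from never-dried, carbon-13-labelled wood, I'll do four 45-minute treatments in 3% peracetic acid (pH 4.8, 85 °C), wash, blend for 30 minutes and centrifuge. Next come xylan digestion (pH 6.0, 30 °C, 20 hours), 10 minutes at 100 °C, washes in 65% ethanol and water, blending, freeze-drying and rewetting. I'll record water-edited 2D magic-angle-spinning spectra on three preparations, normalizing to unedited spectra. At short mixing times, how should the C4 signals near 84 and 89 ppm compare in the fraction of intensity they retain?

The 85 °C oxidation and freeze-drying stand out, since the comparison depends on native chain packing surviving. However, peracetic acid at pH 4.8 mainly attacks lignin, and repacking cellulose takes much harsher conditions, such as strong alkali. Blending and xylan digestion chiefly separate fibrils. Drying may make some stick together, lowering water access, but it will not exchange core and surface chains.

The 84 ppm signal should therefore retain the larger fraction, because it comes mainly from surface chains that receive magnetization from water first. The 89 ppm signal, which includes the core, will retain less. In 3 nm fibrils, spin diffusion quickly narrows this gap as mixing time increases.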